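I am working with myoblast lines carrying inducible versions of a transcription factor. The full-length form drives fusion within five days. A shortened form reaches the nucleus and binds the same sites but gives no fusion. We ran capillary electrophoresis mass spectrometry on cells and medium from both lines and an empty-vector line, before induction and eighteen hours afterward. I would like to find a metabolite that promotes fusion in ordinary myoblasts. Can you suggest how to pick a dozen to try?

A quick list of the twelve biggest increases would reward responses unrelated to fusion and omit any signal that the cells deplete by exporting it. Requiring a match in the medium table could lose that signal too, since dilution can push it below the peak picker's cutoff.

Your shortened form is the most useful filter. After removing medium components and changes also seen with empty vector, retain significant shifts in either direction. Compare the three lines by ANOVA with Tukey's test. The top tier contains metabolites for which the full-length line differs from both others while those two look alike. Remaining differences between the forms make the second tier, and shared shifts go last.

Next, extract every candidate from the raw medium electropherograms by mass and corrected migration time, with no intensity floor. Advance those that increase outside, even if they decrease inside. A missing peak disqualifies nothing.

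Try the exact top dozen at several concentrations, scoring fusion and survival. Support for this strategy is thin, and a decrease may only mean slower synthesis. Before claiming secretion, exclude leakage and trace labeled precursors into the released metabolite.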